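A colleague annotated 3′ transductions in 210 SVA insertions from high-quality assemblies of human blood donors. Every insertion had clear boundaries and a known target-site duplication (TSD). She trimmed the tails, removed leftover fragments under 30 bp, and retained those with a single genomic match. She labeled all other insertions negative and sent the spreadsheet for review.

The negatives need another pass. A leftover of about 9 bp can be a real transduction, often the source element's TSD. Restore those fragments and align their insertions to likely sources, flanks included. Call a fragment when it matches directly beyond the source's tail, beginning with that source's TSD. Otherwise, mark it unresolved.

Restore fragments with several matches too, because the reference contains other transduced copies. Set aside hits ending in a poly(A) tail or lying with an SVA inside one TSD pair. A clear remaining origin supports a call.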